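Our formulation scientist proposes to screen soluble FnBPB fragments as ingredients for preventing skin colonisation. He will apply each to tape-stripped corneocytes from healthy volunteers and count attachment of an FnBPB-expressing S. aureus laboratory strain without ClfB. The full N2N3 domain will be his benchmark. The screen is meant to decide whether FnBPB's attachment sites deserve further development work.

Adherence through FnBPB can be blockable even when FnBPB's own domain shows no effect. On healthy corneocytes, 6 µM FnBPB N2N3 gives no discernible reduction, and reportedly clumps the bacteria, whereas 6 µM ClfB N2N3, which also binds loricrin, lowers attachment. This is known for a ClfB-deficient strain with multicopy FnBPB expression, and he should check it in his own.

His benchmark could therefore lead him to abandon a valid target. He should split each donor's material among untreated cells, his fragments, ClfB N2N3 and nonbinding ClfA N2N3. Each protein should be applied at 6 µM, in 100 µL per quarter strip, for 40 minutes at room temperature. He should then wash with 1 mL of PBS, dry for five minutes, add bacteria, and score totals and clumps blind.

A fragment earns advancement by lowering counts without clumps while ClfA has no effect. Failure leaves the value of the target open. If every fragment fails but ClfB inhibits and ClfA does not, we should keep the target and adopt ClfB N2N3 as the benchmark.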